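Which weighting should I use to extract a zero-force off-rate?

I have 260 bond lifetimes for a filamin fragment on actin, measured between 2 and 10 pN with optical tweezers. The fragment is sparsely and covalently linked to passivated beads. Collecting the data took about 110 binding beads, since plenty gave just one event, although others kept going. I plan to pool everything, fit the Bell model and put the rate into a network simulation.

Sort the events by bead before choosing weights. Your one-event beads may have carried adsorbed protein that tore off under load, despite the covalent chemistry. Their rupture rate would then be the bond's rate plus the anchor's, biasing your fit.

Fit only beads with at least two separate loaded events, preferably tens, that always release in one step. Report the one-event beads separately. This explanation rests on limited evidence, so test it by omitting only the coupling ligand and incubating those beads with the full filamin construct. If they bind repeatedly too, wash more stringently or demand more events.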